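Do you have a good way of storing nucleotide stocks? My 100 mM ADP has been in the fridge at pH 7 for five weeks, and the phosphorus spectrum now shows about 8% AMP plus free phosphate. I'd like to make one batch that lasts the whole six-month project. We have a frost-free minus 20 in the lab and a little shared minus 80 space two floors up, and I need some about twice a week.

Make a fresh batch and keep it as single-use aliquots at minus 80, where it should easily last six months. Your fridge stock has hydrolysed.

1. Dissolve the ADP on ice and promptly adjust to pH 7 to 7.5, since acid speeds hydrolysis. Leave out magnesium.
2. Check the concentration on a dilution at 259 nm (extinction coefficient 15.4 per mM per cm), and record a baseline phosphorus spectrum, as even fresh powder can contain AMP.
3. Snap-freeze about 60 aliquots in screw-cap tubes, which will fit in one box.
4. Bring down four every fortnight and keep them in a prechilled cooler block in your minus 20, to protect them from the defrost cycles.

Mix each aliquot after thawing, keep it on ice and discard the leftovers.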